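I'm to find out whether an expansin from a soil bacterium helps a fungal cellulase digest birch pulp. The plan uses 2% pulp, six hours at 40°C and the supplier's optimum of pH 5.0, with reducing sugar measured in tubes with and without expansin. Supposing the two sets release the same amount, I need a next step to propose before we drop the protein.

What I want is the difference a helper makes, yet every setting was picked to suit the enzyme working alone. Nothing guarantees that the fastest reaction is also the most improvable one. A working helper can go unseen under just those conditions.

The bacterial expansin EXLX1 behaves this way with hetero-trans-β-glucanase, an enzyme that grafts cellulose onto oligosaccharides. Stimulation is insignificant at that enzyme's optimum of pH 5.5, moderate at 6 to 6.8 and strongest at 4.5. Nobody knows why, so I can't assume my cellulase has such a dip, or say where it would lie. Still, a tie at 5.0 alone could make me discard a useful protein.

My next step would be to choose the pH by the contrast with and without expansin. I'll run triplicate pairs at 4.0, 4.5, 5.0, 5.5, 6.0 and 6.8, checking the pH of the complete slurry. After subtracting inactive-cellulase blanks, I'll divide sugar with expansin by sugar without, and take the largest reproducible ratio with readings well above background.

Both tubes of every pair will get bovine serum albumin, at about 25 times the expansin's mass, because albumin alone sometimes reproduces expansin's apparent benefit to cellulases. A specific effect should rise with expansin dose and survive still more albumin.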